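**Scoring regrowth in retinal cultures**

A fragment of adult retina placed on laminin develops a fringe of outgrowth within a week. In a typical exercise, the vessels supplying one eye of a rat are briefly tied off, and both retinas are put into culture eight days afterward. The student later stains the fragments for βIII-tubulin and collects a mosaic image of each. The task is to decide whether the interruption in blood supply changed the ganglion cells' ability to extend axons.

The fringe contains glia as well as axons. Müller cells and astrocytes emigrate more readily after ischemia, and because some make βIII-tubulin, they alone can enlarge the stained area.

Always pair the tubulin antibody with one against GFAP, which reveals these cells. On coded images, trace a ring 200 µm beyond the fragment's border. Tally each fine, continuous fiber that crosses it and is positive for tubulin but negative for GFAP. Check the marker at every crossing, since long glial processes may reach the ring too, and separate superimposed fibers by confocal microscopy.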